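When an output tops out long before its driver does, large losses go unseen. Bacterial sensor kinases illustrate this. A mutation can cripple one of these signalling enzymes while its downstream reporter responds normally, because the remaining activity suffices. The mutated residue looks unimportant until the purified enzyme's rate is measured.

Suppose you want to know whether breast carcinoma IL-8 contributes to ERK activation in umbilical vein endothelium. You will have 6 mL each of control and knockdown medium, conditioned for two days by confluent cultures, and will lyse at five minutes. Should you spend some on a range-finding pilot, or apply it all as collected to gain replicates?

The second option trusts a downstream signal under one heavy stimulus, where added replicates cannot restore lost sensitivity. Like the crippled kinase, depleted medium may still give full output, wrongly clearing IL-8. Measuring the ligand directly would confirm depletion but not contribution, so here you must weaken the input.

Neat glioblastoma medium can mask knockdown, probably because residual ligand and redundant factors saturate the response. Run the pilot to see whether yours is similarly potent:

1. Confirm depletion by ELISA.
2. Test control medium neat and at 1:5, 1:20 (the glioblastoma starting point), 1:50 and 1:100, extending until the response drops.
3. Select a dilution just under the plateau.
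4. Compare both media at that dilution in serum-free medium.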